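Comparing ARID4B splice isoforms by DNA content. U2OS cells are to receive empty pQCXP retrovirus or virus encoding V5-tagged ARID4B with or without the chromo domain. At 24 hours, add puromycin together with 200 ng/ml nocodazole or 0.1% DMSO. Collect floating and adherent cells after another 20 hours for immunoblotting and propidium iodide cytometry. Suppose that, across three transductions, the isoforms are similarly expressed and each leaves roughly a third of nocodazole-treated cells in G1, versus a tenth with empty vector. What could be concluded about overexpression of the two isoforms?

Nocodazole prevents spindle assembly, so cycling cells accumulate with 4N DNA, while cells held in G1 remain at 2N. Twenty hours allows most cycling U2OS cells to reach the block, and collecting floaters keeps the loosely attached mitotic cells in the sample. With comparable transduction, the excess of 2N cells over empty vector therefore measures delayed progression out of G1.

Could the V5 tag cause this by making ARID4B dominant-negative? It would have to disable an essential contact while leaving partner binding intact. V5 is only 14 residues on a protein of roughly 1,300, and nothing here suggests such disruption. Both isoforms also carry it, so it is an unlikely source of error in the comparison.

Overexpression of either isoform thus delays or arrests a fraction of cells in G1, raising the retained population roughly threefold, or by a little over 20 percentage points. Since similar protein levels give similar retention, the chromo domain is not required for this effect, and the assay reveals no difference between the isoforms.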